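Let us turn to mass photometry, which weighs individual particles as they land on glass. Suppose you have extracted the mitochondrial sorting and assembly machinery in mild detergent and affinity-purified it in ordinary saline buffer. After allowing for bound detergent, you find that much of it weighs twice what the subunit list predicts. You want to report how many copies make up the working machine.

Remember that the instrument also weighs pairs created during purification, and these barrels can stick together once extracted. So prepare the sample again with 200 mM arginine in the extraction, wash and elution buffers. You can drop it at gel filtration. Run this beside untreated material on blue-native PAGE, and expect more single complexes, with some pairs remaining.

How would you find such an additive for another protein? Heat it with candidates, following unfolding and aggregation, then include promising ones from extraction onward. Let the native gel decide, because heat stability cannot count copies.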